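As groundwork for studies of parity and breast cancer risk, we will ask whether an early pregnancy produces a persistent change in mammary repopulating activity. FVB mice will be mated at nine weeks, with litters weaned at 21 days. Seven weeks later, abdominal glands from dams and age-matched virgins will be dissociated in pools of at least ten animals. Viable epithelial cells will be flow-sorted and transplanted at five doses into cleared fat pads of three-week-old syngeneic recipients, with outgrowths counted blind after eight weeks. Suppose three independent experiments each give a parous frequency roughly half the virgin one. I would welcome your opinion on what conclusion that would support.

My first thought is whether the glands could still be regressing, since a temporary excess of dying or spent alveolar cells would dilute repopulating activity. To halve the frequency by dilution, those cells would need to make up about half of the viable sorted epithelium. In mice, most alveolar death occurs in the first week after weaning, and remodelling is largely finished within two to three weeks. Seven weeks leaves about another month and several oestrous cycles, so I don't find residual involution a credible explanation for an effect this large.

I also wonder about the denominator. The assay measures repopulating units per sorted epithelial cell, so a parous gland with twice as much epithelium could contain an unchanged total. I wouldn't expect a doubling after full involution, although a smaller shift is plausible. Recording epithelial yield per gland would help with any claim about total numbers, but the frequency comparison holds either way.

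With three concordant experiments, I would conclude that one pregnancy with lactation, begun at nine weeks, leaves FVB mammary epithelium with roughly half the frequency of transplantable repopulating units, and that this persists beyond involution, for at least seven weeks after weaning. Because both groups are tested in equivalent young hosts, the difference travels with the donor epithelium. That is sound groundwork, with dependence on age at pregnancy and any contribution to cancer protection remaining questions for later experiments.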